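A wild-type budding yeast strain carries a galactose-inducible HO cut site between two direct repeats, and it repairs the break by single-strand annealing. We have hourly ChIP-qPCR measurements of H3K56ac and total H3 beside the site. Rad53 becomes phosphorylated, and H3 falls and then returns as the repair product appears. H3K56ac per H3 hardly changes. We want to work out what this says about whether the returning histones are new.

Start from what the antibody counts. Let A be the amount of K56-acetylated H3 at the locus, D its deposition rate, and k the rate constant for deacetylation. Ignoring other losses, a simple model is

dA/dt = D − kA.

When removal is fast, A stays near D/k, which can be tiny even during heavy deposition. Dividing by total H3 corrects for occupancy but cannot restore erased marks. A flat ratio therefore fits either little deposition or fast removal.

At a repaired yeast break, sirtuins appear to make k large. Although the checkpoint can downregulate Hst3, one repairable break does not seem to protect the mark. To see D, you must lower k, and the procedure follows from that.

1. Split the culture and give half 25 mM nicotinamide, a sirtuin inhibitor, from before reassembly through the last sample.
2. Measure cutting and repair in each half. Sample densely as the product appears, because the signal fades even with inhibitor, possibly through histone exchange.
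3. Precipitate H3K56ac and H3 from the same chromatin. Amplify a site about 0.6 kb from the cut and an uncut locus.
4. Compute R = (H3K56ac IP/input)/(H3 IP/input), and divide by its value before cutting. Plot each locus separately, since lowering k can affect the whole genome.
5. Compare Rad53 phosphorylation between halves to check whether the drug changes the checkpoint.

Deposition with fast removal predicts a passing rise at the break in the treated half, with no comparable rise in the other traces. If nothing rises, test the inhibitor by bulk H3K56ac immunoblot and the antibody with an rtt109 deletion, and consider baseline acetylation from transcription. Assembly itself is already shown by the return of H3.

Fast removal is an inference from the inhibitor's effect in a narrow setting. Neither k nor the responsible enzyme is established, so take peak height and timing from your own curves.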